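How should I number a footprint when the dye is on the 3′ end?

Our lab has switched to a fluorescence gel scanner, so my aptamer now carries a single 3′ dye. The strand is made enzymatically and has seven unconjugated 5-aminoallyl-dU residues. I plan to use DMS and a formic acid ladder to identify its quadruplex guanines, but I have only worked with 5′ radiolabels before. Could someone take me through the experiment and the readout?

With your label, reading upward takes you from 3′ to 5′. The bigger change is that aminoallyl-dU (X) gives bands in both reactions after piperidine, although the thymine it replaces would not. Your ladder is A+G+X, and your DMS lanes are G+X. Each overlooked X would displace later assignments toward the 5′ end by one purine or one guanine, respectively.

1. Write out the expected bands from the 3′ end, including all seven X positions. In a strand of length L, destroying residue n leaves L−n labelled nucleotides.
2. Anneal one sample in 50 mM potassium chloride and a matching one in 50 mM lithium chloride, which disfavours quadruplexes.
3. Expose both to roughly 1% DMS for two minutes at room temperature, adjusting so that most DNA stays full length.
4. Quench, precipitate, and heat for 30 minutes at 90 °C in 1 M piperidine. Check beforehand that your dye tolerates this.
5. Load them beside a formic acid ladder of the same modified strand, untreated DNA and a piperidine-only control. An X band in that control means cleavage there needs neither DMS nor acid, but a clean control does not rule out X bands elsewhere.
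6. Start numbering at an unmistakable cluster, as the smallest fragments can be lost. Bands strong only in the ladder are A. Those shared with the lithium DMS lane are G or X, according to your sequence.
7. Check that the resolved ladder matches your count of A, G and X, with gaps at C and ordinary T.
8. Subtract background, normalise to each lane's total, and compute 1 − (potassium intensity / lithium intensity) for each guanine. Mark X separately, because it says nothing about guanine N7 accessibility.

The evidence for X cleavage is sparse, and its mechanism and relative intensity are unsettled. If anything remains unclear, probe a thymine version, which should lose those bands. Compare patterns, since exact mobilities may differ.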